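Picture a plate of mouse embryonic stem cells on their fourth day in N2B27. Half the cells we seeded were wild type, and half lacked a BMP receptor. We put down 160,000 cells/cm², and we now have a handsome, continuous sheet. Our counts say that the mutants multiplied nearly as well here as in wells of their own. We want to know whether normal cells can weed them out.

Most of you would now add cells to make the contest harsher. But ask what keeps a mutant alive. It leans on a stress response, run by ATF4, that hunger turns on. Its neighbours apparently kill it by encouraging it to import proline, which turns that protection off. Without proline outside the cell, the killing stops, and our handsome sheet has probably eaten the supply.

So we thin the culture eightfold, to 20,000 cells/cm², and also try 10,000 and 40,000. Every day we supply the same volume of fresh medium, with about 0.2 mM proline. Every mixture gets single-genotype controls at its own total density.

On days three and four, work out how many times the mutants have multiplied. Divide the mixed value by the solo value and subtract from one. That is elimination, and you want the density where it peaks while the controls still thrive.

Laboratories do not all agree here, and the proline requirement is better supported than the density trend. Plot that curve for your own cells.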